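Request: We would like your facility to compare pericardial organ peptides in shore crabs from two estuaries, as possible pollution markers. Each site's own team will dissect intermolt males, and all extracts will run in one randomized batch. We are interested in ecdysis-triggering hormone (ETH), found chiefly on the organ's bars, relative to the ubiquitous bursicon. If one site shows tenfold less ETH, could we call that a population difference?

Reply: Instrument drift is the common fear, but your randomized batch handles that. What catches my eye is that each group passes through a different collection step. If collection sheds a target-rich part unequally, it manufactures a difference. Worm blots suffer this when a clearing spin removes more membrane-bound protein from one strain, while the loading control stays level.

One team may leave more bars behind, making its crabs look deficient. Such loss alone can mimic about 95% ETH depletion, enough to explain your tenfold gap. Bursicon cannot vouch for recovery, since it isn't confined to the same regions.

Please have both teams photograph and score the bars before extraction, exclude incomplete organs and report exclusions by site. Send complete and deliberately trimmed organs from one site too. Only a gap that persists between intact organs would support a population difference.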